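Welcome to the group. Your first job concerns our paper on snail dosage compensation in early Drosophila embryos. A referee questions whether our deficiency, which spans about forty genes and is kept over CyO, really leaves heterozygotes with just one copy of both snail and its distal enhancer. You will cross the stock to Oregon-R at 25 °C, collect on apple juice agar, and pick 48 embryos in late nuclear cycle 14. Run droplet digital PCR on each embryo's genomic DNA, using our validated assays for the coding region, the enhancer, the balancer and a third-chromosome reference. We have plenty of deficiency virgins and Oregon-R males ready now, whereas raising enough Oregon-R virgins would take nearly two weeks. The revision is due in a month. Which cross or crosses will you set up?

The cross available today is deficiency/CyO virgins to Oregon-R males, so what matters is whether using deficiency mothers could distort the answer enough to justify waiting for the reciprocal.

Mothers lacking one copy of about forty genes may load their eggs with less of some RNAs or proteins. That could matter for snail expression, but the referee is asking about genomic copy number, and the deletion has the same breakpoints whichever parent transmits it. Maternal DNA is a more direct concern. By late cycle 14, however, an embryo typically has about 6,000 nuclei, which overwhelm any polar body contribution, and the abundant maternal mitochondrial DNA carries none of the assay targets.

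Replication timing could skew a second-chromosome locus against a third-chromosome reference, but euchromatin has essentially finished replicating by late cycle 14, and siblings of the same stage will reveal any residual offset. Selective loss of the heterozygotes is also unlikely to be a problem, since they survive to maintain the stock, and a modest shortfall would not alter the copy number in those collected.

Finally, the genotyping must not depend on the loci being questioned, and the balancer assay ensures that it does not. Of 48 embryos, about 24 should lack CyO and be deficiency/+, while the rest will be CyO/+ and serve as two-copy controls. If both elements are deleted, the coding and enhancer assays should each read about 0.5 relative to the reference in the first group and 1.0 in the second. A retained enhancer would read about 1.0 in both, a difference droplet PCR resolves easily.

I am very confident that the reciprocal would add nothing to this measurement, and it would use nearly half the revision time. I will set up just deficiency/CyO virgins crossed to Oregon-R males, starting today.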